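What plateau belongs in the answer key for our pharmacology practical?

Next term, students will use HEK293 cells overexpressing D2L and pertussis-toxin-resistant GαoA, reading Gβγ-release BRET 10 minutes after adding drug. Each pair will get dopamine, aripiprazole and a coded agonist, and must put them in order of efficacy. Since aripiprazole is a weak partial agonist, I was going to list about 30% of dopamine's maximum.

Pencil in close to 100%. Under those conditions, even very weak agonists can give essentially the same maximum as dopamine. Potencies still differ widely, so your students could see three curves spread along the concentration axis that all finish level, leaving them no way to order efficacy by height.

One lab's result here does not always match another's, so rehearse with your own cells before printing the key. Take dopamine and aripiprazole up to about 10 µM in your assay and in arrestin recruitment, reading both at 10 minutes.

One arrestin recipe uses 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2 per 10 cm dish. Keep the GRK2, as you can be left with only about a third of the signal without it. This readout spreads agonists from around 10% of dopamine's maximum to 100%.

If aripiprazole is obviously partial at GαoA in rehearsal, put that measured plateau in the key. If it draws level with dopamine, have the class rank the three drugs on an arrestin plate.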